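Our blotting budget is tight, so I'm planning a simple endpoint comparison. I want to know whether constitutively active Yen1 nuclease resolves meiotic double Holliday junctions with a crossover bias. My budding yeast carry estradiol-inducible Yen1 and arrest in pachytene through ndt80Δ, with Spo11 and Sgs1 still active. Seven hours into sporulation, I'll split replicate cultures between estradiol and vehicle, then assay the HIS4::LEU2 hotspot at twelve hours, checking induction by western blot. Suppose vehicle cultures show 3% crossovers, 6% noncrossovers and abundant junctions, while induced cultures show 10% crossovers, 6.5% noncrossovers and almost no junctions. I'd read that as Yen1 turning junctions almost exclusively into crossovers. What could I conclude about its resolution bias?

The blot registers accumulated products from every pathway. Induced minus vehicle gives me 7 points of crossovers and 0.5 of noncrossovers, but those are Yen1's own products only if everything else contributes equally in both arms.

Would it? The ndt80Δ arrest keeps normal Cdc5-triggered resolution largely off, but it doesn't freeze recombination. Spo11 can keep making breaks, and Sgs1 can keep directing intermediates into noncrossovers through strand annealing or dissolution. Over five hours, Yen1 could cut intermediates that would have become noncrossovers anyway. Its own noncrossovers would then replace those lost from the Sgs1 route and vanish in my subtraction, while its crossovers would appear as a gain. Removing junctions could also destabilize synapsis and permit more breaks, so even the total input may differ. Neither the western nor the loss of junctions excludes these possibilities.

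Could the hidden contribution be large enough to matter? Suppose noncrossovers stood at 2% when I split the cultures. Yen1 could then have made anywhere up to 4.5 points of them against roughly 7 of crossovers, which is only about 60% crossovers. If they already stood at 5.5%, there would be room for just one new point, and a strong skew would be much more credible. Both histories give exactly my twelve-hour numbers.

So I need to know how many noncrossovers predate induction, which costs one lane per culture. If they barely rise afterwards, I can say that the new products at this hotspot were mostly crossovers, though I still won't have shown that Yen1 cut them all. If they rise substantially in both arms, its bias remains unresolved.

I'll add a seven-hour sample at the split and use it to put a ceiling on Yen1's noncrossover output. From the endpoints alone, I can conclude that inducing Yen1 depletes junctions and produces a net gain in crossovers, but not that it resolves junctions with a crossover bias.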